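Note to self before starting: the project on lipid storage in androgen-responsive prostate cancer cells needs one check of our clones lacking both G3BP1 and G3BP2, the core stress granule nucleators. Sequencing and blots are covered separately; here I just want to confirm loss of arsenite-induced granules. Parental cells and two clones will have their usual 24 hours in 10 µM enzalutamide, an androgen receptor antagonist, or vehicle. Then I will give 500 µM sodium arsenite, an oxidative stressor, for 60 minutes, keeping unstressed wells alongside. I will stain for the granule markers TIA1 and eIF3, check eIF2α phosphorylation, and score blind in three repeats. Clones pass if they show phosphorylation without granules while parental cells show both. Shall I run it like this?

What I will write down is the fraction of cells with granules. For that to reflect assembly, arsenite has to reach the cells, eIF2α has to be phosphorylated, stalled initiation complexes have to condense, and my antibodies have to reveal them in cells that are still on the coverslip. Could the clones score zero through a failure anywhere other than condensation?

They might simply not sense the stress, perhaps through a clonal difference in arsenite handling. But I am measuring phosphorylation against unstressed wells, and a clone without that response would not pass. They might instead form granules that I cannot see. That would be a real problem if G3BP were my marker, but TIA1 and eIF3 are separate proteins with different routes into granules. Both would have to be missing from structures that they label in the parental cells, which seems unlikely.

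Enzalutamide deserves a thought, since a day of androgen receptor blockade could alter translation or stress sensitivity. If it suppressed granules by itself, though, I would see that in treated parental cells, and the vehicle arm would still answer my question. Arsenite could also detach some cells and leave me scoring an unusual remnant. However, 500 µM for an hour is a conventional exposure, heavy loss would be obvious beside the unstressed wells, and it would have to remove virtually every granule-bearing cell in both clones while sparing those in the parental line.

Could a true knockout fail the test? I know, as a fact about this system, that cells lacking both proteins can still form granules under some other insults, such as osmotic stress. Arsenite granules depend strongly on G3BP, so I have picked a suitable stressor, and my claim goes no further than arsenite. Whether the edits are correct is a matter for the sequencing and blots.

I cannot find a plausible route to a false pass that the design leaves open. I am confident it answers this narrow question, and I will run it as written.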